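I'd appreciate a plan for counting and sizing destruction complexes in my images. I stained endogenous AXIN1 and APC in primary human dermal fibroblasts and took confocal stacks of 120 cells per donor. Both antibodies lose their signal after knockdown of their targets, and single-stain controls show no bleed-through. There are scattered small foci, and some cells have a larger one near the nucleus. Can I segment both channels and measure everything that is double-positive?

Yes, go ahead. That approach can mislead in HEK293 and its derivatives, where adenoviral E1B-55k aggregates these proteins beside the nucleus, although visibility varies between labs and needs checking locally. Your primary fibroblasts lack E1B-55k, so there is nothing to co-stain or deplete, and position alone is no reason to discard the larger foci.

Segment both channels in 3D with consistent thresholds, test overlap against chance, and report counts, sizes and diffuse signal per cell, summarized by donor. Call the foci candidate complexes, since native ones may be smaller than confocal resolution.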